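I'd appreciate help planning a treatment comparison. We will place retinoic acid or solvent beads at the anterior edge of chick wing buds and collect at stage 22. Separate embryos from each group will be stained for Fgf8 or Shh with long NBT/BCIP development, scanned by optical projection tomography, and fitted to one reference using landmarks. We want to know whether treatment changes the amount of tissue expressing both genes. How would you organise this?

Switch Fgf8 detection to fluorescent tyramide in both groups. With dark NBT/BCIP, the warped ridge signal extends into mesenchyme and overlaps Shh even in normal buds. Having solvent controls doesn't rescue the measurement, since a difference between two false overlaps is no measure of coexpression.

1. Prepare the embryos in glutaraldehyde-free fixative to limit autofluorescence, and save some from each group for sectioning.
2. Detect the Fgf8 probe with peroxidase-conjugated anti-DIG, followed by Alexa Fluor 568 tyramide. Work to the manufacturer's directions, with more solution to accommodate intact embryos.
3. Scan and warp both groups alike, keeping the threshold rule for each probe constant.
4. Mark where the domains still meet. Tyramide keeps mapped Fgf8 nearer the ridge, but the warp remains unreliable for telling that layer from the one against it.
5. Hybridise adjacent sections through those sites for the two genes, in treated and control buds.

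Use the maps to describe broad shifts in each domain. Report a treatment effect on coexpression only where the sections show a change in shared expression within one layer.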